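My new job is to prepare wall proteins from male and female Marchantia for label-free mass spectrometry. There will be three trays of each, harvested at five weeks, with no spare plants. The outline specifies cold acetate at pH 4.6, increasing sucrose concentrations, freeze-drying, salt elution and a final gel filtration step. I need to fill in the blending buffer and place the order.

Reading this through, I see that the only cleanup of the protein comes last. That's fine for contaminants that merely sit beside it. Anything that bonds to it earlier will travel with it through a size separation. Crushed plants can make just such contaminants by oxidizing their phenolics, so protection has to be working from the moment of rupture.

My instinct would be DTT. But it acts as a thiolate, and with a pKa of 9.2 only about one part in 40,000 is in that state at pH 4.6. That probably contributes, with wall phenolics and plentiful oxidases, to a known difficulty: mature Marchantia extracts can turn nearly black with DTT alone, and stay dark after the column. I could use up all six trays and have nothing fit to compare.

So I'll order TCEP, a reductant that tolerates acid. The support for it is mainly paler extracts and workable proteomics, and the dose hasn't been optimized. My base will be 5 mM sodium acetate, 0.4 M sucrose and 1% polyvinylpolypyrrolidone. At the last minute I'll add protease inhibitors, 10 mM TCEP and 20 mM DTT, and titrate back to 4.6 before the first thallus goes into the blender.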